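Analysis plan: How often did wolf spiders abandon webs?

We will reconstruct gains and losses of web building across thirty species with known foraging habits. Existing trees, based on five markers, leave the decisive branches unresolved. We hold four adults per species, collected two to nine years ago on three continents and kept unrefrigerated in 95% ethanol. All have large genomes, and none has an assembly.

Because the transition count depends on the tree, we will first seek transcriptomes from these adults. Their storage can leave enough RNA for thousands of shared genes. Assuming otherwise would commit us to further expeditions, a fixed bait set or mostly noncoding reads.

A pilot will include the nine-year-old material and spare one voucher per species. Whole blotted spiders will be pulverized over liquid nitrogen and extracted using 900 µl TRIzol with 8 µl glycogen, scaled to body size. We will select extracts by their overall Bioanalyzer profiles, amplify cDNA, and sequence Nextera XT libraries.

Trinity assemblies will be screened for prey and microbes and clustered at 90% identity. Our provisional target is BUSCO recovery approaching 90%, with fragments reported separately. Since success per specimen is uncertain, we will retry failures with spares before substituting DNA.

HaMStR will assign predicted proteins to arachnid OrthoDB groups at E-values below 1e-20. Alignments of at least 200 amino acids with at most 50% missing data will enter tree inference. We will then reconstruct web use across bootstrap trees.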